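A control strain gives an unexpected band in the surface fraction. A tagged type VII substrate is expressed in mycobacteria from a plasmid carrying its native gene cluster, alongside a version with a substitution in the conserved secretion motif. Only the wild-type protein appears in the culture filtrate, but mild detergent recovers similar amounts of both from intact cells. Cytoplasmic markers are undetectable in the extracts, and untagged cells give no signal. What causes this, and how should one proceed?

The likeliest explanation is that the substitution blocks release without keeping the protein out of the detergent-extractable layer. The two can have different requirements, so a motif mutant is not automatically a surface negative, and you shouldn't subtract its band as background. Your controls argue against general lysis and antibody cross-reaction.

If the cluster includes an upstream esx pair, delete both genes from the plasmid, keeping the promoter, ribosome-binding site and tagged substrate intact. This can block surface export too, though it may not for every substrate. Accept the control if the protein is present in cells but absent from both extract and filtrate. If there is no pair or the band persists, use a strain lacking a core component of the relevant ESX system. Mutating both conserved motif residues is an unproven fix.

Two other causes are worth checking.

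- Overexpressed protein may accumulate at the envelope in an extractable form, which soluble cytoplasmic markers would miss. Use an integrating vector or a weaker promoter.
- The detergent may be reaching the inner membrane or periplasm. Reprobe for an inner membrane protein, and if it appears, reduce the detergent concentration and extraction time.

While cloning, reprobe the existing blots, then treat fresh intact cells of both strains with proteinase K, starting around 100 µg/ml for 30 minutes. Include untreated and lysed samples, and stop with PMSF before extraction. If only the wild type is digested on intact cells, the mutant pool is shielded. If both are digested while an internal marker survives, both are exposed. If neither is, but both disappear in lysates, both are shielded.

Until that is resolved, use the filtrate as your secretion readout, and don't treat detergent extraction alone as evidence of surface localisation.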